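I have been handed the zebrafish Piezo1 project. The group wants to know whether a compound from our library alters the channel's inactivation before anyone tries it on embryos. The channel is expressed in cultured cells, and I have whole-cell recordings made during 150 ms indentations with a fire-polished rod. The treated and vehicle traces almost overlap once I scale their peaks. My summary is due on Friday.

The natural first move is to compare fitted time constants and write "no effect". But the rod only fixes displacement. As the cell yields, force drops, and deactivation could shut channels on schedule even if the compound had largely removed inactivation.

I need pressure clamp, starting with confirmation that the fish channel responds well to stretch. I will hold cell-attached patches at −60 mV in a high-potassium bath and give 500 ms suction steps, in 5 mmHg increments to −80 mmHg, with one second at +5 mmHg beforehand. At three near-saturating pressures, I will average peak divided by final current. A lower ratio than vehicle would suggest impaired inactivation.

To separate that from patch adaptation, I will compare a rested −60 mmHg response with one immediately following 500 ms at −20 mmHg. Inactivated channels should resist reopening.

Experience elsewhere is mixed and may not carry over to fish, so I will try a slow mutant with both stimuli. Until then, my summary can only say that poke-evoked decay was not detectably changed.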